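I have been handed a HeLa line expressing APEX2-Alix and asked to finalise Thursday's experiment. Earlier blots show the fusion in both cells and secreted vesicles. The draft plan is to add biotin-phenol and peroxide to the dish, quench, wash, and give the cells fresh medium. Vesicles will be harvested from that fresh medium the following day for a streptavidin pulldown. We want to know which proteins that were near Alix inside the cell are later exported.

Labelling on the dish and then isolating vesicles makes me pause. That order can fail when the targets are vesicles already secreted into the medium: the cells label, but the vesicles stay blank, possibly because they are so dilute. For that job I would concentrate and pellet them before labelling.

But where are my targets when the peroxide goes in? They are inside cells. The vesicles I harvest are released afterwards, carrying proteins that already have their biotin, so no reaction needs to happen in the medium. Labelling a pellet would report what is near Alix after secretion, which is a different question.

The plan stands. I will give the monolayer 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, quench, wash thoroughly, and add fresh medium with vesicle-depleted serum. A dish given no peroxide will go through the same harvest to show the background, and I will lyse a spare labelled dish straight away to confirm that the reaction worked.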